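Growing a mutant bacterium in broth should reveal whether its remaining enzymes suffice. Yet one Bordetella mutant fails when taken straight from blood agar, and grows almost normally after a passage on solidified broth. Nobody knows why. A test can reflect where an organism has been as much as what it lacks.

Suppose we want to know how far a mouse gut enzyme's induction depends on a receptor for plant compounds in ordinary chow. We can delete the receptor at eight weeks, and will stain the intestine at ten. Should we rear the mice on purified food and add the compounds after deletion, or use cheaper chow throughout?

Here too, the test has a prelude. Chow corresponds to the blood agar, and staining to the broth test. But whereas the bacterium's past creates a defect, the mouse's could conceal one: enzyme induced before deletion might linger, making the receptor seem dispensable. Stra6, which vitamin A induces in brain vessels, lasts for weeks after its receptor is deleted, probably as leftover protein. For the gut, whose lining renews quickly, this is only a suspicion.

The first way is safer. Confirm in normal mice that withdrawing the compounds lowers the enzyme and that restoring them brings it back. Then keep knockouts and controls on purified food, delete the receptor while the enzyme is low, verify deletion, and only afterwards add the compounds. Leave some mice of each genotype unsupplemented, and compare how far the enzyme rises above those baselines.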